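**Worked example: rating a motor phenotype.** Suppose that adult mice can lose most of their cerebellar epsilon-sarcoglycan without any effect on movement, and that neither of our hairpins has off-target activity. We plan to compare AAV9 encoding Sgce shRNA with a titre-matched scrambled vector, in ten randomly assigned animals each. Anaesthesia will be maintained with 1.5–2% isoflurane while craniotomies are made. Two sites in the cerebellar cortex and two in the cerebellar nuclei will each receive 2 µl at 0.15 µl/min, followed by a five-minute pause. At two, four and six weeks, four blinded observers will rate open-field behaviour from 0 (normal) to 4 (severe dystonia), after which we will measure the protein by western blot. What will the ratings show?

The ratings will be at or near 0 in both groups at two, four and six weeks, with no meaningful difference between them.

The Sgce hairpin should lower epsilon-sarcoglycan, and the western blot will tell us by how much. However, we have supposed that adults can lose most of this protein and still move normally, and that neither hairpin acts on other targets. Even a strong knockdown therefore gives the observers nothing to score.

Could the injections themselves cause abnormal movements? A total of 8 µl is substantial for a mouse cerebellum, but it is divided among four sites and delivered over about 13 minutes at each, which gives the fluid time to disperse. Any postoperative unsteadiness should largely resolve within days, well before the first rating. The scrambled group also receives the same surgery, volume and viral dose, so an occasional mildly clumsy mouse would be equally likely in either group. We should see normal open-field behaviour, including in animals whose blots show that most of the protein has gone.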